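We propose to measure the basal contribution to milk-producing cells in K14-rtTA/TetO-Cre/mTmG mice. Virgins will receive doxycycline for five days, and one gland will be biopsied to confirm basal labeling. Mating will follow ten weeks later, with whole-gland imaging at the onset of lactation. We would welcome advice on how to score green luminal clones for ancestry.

Most reviewers would worry about lingering doxycycline, but ten weeks is ample for clearance. My concern is the assumption that a system without its trigger does nothing. Disabled processes often retain enough activity to yield a convincing product. A protein mutated to resist a plant protease, for instance, can still give normal-looking fragments, probably through cutting at an adjacent site. Your equivalent would be green cells made by uninduced Cre, indistinguishable from true descendants and inflating the basal contribution.

Specifically, this driver can mark luminal cells during pregnancy in mice never given doxycycline, which a virgin biopsy cannot reveal. The evidence is only qualitative, so measure the rate in your colony. Add never-induced littermates with all transgenes, collected at the same stage and parity, and subtract their mean luminal clone density from that of traced mice. Score small clones as probable leak unless there is an excess.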